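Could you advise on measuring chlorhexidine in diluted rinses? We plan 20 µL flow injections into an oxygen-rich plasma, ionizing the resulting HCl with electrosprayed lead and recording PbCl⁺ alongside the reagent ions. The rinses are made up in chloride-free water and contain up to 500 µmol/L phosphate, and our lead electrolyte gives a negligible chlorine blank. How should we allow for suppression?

Background chloride is the usual fear, but your water and blank dispose of that. Think instead about what you will use to gauge suppression. A reference corrects a signal only if both suffer equally, and one that suffers more inflates the quotient. Virologists meet this when a supposedly universal control particle fails to enter cells that admit other particles, probably because only its own route is blocked. Scores divided by that control come out too high.

Your tempting reference is the reagent ions. At your highest phosphate level they fall by about 30%, while PbCl⁺ loses only about a tenth, so dividing would overstate chlorhexidine by about 30%.

Reagent depletion exaggerates the chlorine loss threefold, probably because the product, PbH₂PO₄⁺, still ionizes HCl. Keep the lead, whose aqueous formation constants are a useful guide to its preference for chloride in the gas phase. Inject a fixed chlorine concentration at several phosphate levels from zero to 500 µmol/L, correct each rinse by the response measured at its level, and verify with spiked rinses.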